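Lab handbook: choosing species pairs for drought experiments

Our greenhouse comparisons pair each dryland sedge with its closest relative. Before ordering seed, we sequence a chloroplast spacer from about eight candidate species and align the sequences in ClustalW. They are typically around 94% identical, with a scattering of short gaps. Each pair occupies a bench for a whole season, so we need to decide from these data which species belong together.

Most people would first try a likelihood model that scores insertions and deletions, since the alignment looks clean. However, ClustalW merges unrelated bases into columns even among close relatives, and the model reads those columns as history. Its entire gain in recovering the branching order can become a slight loss.

1. Choose pairs from a tree with gaps treated as missing. Pairing depends on topology, where this treatment probably has a small edge.
2. Make no exception for high identity or sparse gaps. Misalignment can leave both statistics almost unchanged.
3. Consider the indel model separately if you also need relative branch lengths, because that benefit can persist. First confirm that most gaps span one base, since longer ones count as several events and distort lengths.
4. If the treatments suggest different pairs, simulate similar families, remove the gaps, realign with our settings, and favor whichever recovers more true trees. Skipping realignment flatters the indel model.
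5. Keep disputed pairs provisional when ordering seed. The default rests on limited simulations, and a few percent says little about one spacer.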